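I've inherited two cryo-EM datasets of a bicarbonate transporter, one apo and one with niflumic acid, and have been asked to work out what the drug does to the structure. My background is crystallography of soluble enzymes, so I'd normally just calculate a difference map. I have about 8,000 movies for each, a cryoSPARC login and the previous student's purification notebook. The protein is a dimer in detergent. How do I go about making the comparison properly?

You can still use a difference map, but in real space. Process both datasets identically through non-uniform refinement, in C1 and then C2. Align the maps, confirm matching pixel sizes, filter to the same resolution and scale amplitudes before subtracting in ChimeraX. Subtracting two independent apo half maps gives a rough noise level. Ignore the micelle.

Domain movements can swamp the drug's density, so also refine a model into each map and superpose on the dimerisation domains. Since occupancy may be partial, pool the particles, symmetry expand and run 3D classification masked on one subunit, then compare each dataset's share of the classes.

Before starting, check the notebook for differences in construct, detergent, pH, bicarbonate and DMSO, as any of these could masquerade as a drug effect. If the structures match and both preps contained cholesteryl hemisuccinate (CHS), its succinate might be competing with the drug's carboxylate. Look for sterol density reaching the binding site and, if present, repeat both without CHS.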